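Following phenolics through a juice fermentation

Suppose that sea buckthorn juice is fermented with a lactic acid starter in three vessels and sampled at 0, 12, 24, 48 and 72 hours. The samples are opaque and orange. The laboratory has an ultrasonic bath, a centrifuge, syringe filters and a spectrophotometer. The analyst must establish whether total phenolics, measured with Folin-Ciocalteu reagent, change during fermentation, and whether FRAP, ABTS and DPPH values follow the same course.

The most important decision is when to remove the solids. They scatter light and must be gone before reading, but they can retain reactive material even after solvent extraction. Leaving them in during the reaction probably allows this material to contribute. Clearing first can lower Folin values by roughly a fifth to a third, whether by filtration or fast centrifugation. FRAP and ABTS can also fall substantially, and DPPH much less. Because the loss varies among samples, it can hide much of a trend and cannot be corrected with a constant.

1. Sonicate one volume of juice with four volumes of ethanol for 30 minutes.
2. Resuspend the solids before every dilution or transfer.
3. Carry out the full colour reaction on the cloudy aliquot, staggering tubes to allow for slow filtration.
4. Pass the reacted mixture through 0.22 μm Nylon 66 and read promptly, at 760 nm for Folin.
5. Process standards and reagent blanks identically.
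6. Calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope, including the extraction in the dilution factor.

The evidence covers only one juice and membrane type, so verify the procedure locally. Compare filtered and unfiltered reacted standards for dye binding, which mimics activity in ABTS and DPPH. Include a filtered sample blank without colour reagent, and confirm that two dilutions agree. Then split several extracts, including those from 0 and 72 hours, and calculate the percentage shortfall as 100 × (1 − result clarified before / result clarified after). Close replicates, linear calibration and good soluble spike recovery cannot exclude this loss.

Prior clarification is necessary for HPLC and reasonable if the shortfall is negligible or only dissolved compounds matter. If workload demands it, use a low-speed spin and filtration throughout, and report results as the clarified fraction. Finally, Folin also detects ascorbate and other reductants, so the additional signal may not be wholly phenolic.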